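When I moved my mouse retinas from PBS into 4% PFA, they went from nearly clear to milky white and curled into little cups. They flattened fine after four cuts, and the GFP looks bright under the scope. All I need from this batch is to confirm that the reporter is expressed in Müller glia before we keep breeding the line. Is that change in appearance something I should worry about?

No, that's normal. Retinas turn white and opaque as PFA crosslinks their proteins, and they curl because they keep the curve of the eye. Yours flattened well and the GFP is bright, so carry on.

To confirm Müller expression, take a z-stack through the full thickness and view it from the side. Look for GFP cells with bodies in the middle of the inner nuclear layer, endfeet at the vitreal surface and processes reaching the outer limiting membrane. Check below the surface, since astrocytes can be confused with endfeet.

If you want a marker too, co-stain for Sox9 or glutamine synthetase, which is easiest to read on cryosections. A reporter-negative littermate imaged at the same settings will show how much of the green is autofluorescence.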